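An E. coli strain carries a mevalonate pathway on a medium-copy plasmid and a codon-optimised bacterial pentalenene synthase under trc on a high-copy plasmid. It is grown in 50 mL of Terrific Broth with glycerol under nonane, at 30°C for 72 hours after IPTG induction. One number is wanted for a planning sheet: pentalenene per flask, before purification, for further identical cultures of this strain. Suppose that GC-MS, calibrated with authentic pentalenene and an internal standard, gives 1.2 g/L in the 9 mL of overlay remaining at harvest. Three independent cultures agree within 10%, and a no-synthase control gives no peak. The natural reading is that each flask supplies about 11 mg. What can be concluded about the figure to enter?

Well, 1.2 g/L is 1.2 mg/mL, and multiplying by 9 mL gives 10.8 mg. So the arithmetic holds, and we need to see whether anything in the flask makes that number misleading.

I'd look at the nonane first, because besides trapping product it evaporates, and three days at 30°C could remove a fair amount. That concentrates the pentalenene, so multiplying by the starting volume would overstate the yield. But you've used the volume remaining at harvest, and concentration times that volume is the mass present, however much solvent has gone.

Some pentalenene could have escaped too, or stayed in the cells and broth. That would matter if we wanted total synthesis, but the sheet needs what a flask supplies for purification, and those losses are already excluded from the measurement.

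Nonane can also stress membranes and alter oxygen transfer, so it may be changing production. Likewise, IPTG induction and two plasmids burden the cells, and some may stop producing before 72 hours. But further identical cultures will face the same conditions, and three independent cultures agreeing within 10% suggests that the net result is repeatable.

Could the peak be something else? Terrific Broth and the cells release compounds such as indole into an overlay, the solvent brings impurities, and the mevalonate pathway can give farnesol. The no-synthase control gives no peak, though, which argues against all of those. The synthase might make minor related sesquiterpenes, but you have the authentic compound to match retention time and spectrum. That calibration also accounts for detector response, while the internal standard handles injection variation.

Then there's whether the amount is plausible. In 50 mL of culture, it corresponds to about 0.22 g/L, which is well within what a glycerol-fed rich medium could supply in carbon.

I can't find anything that changes the natural reading. Enter about 11 mg of pentalenene per flask, in the harvested overlay before purification, and plan the further cultures on that basis.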